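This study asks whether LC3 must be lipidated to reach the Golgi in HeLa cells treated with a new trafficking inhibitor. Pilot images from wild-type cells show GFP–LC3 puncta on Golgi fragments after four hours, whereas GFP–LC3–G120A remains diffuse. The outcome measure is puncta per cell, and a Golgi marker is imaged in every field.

The deciding comparison will be made in ATG5 knockouts. Wild-type cells contain endogenous lipidated LC3 that may be recruited ahead of G120A, so the pilot leaves the requirement unresolved.

**Design.** Knockouts must lack LC3-II after chloroquine. Parental and knockout cells, expressing each reporter separately, will receive vehicle, inhibitor or two hours of starvation. Only parental cells with normal GFP–LC3 should respond to starvation.

**Calculation.** Induction will equal treated minus vehicle puncta per cell within each combination, because p62 aggregates can raise knockout baselines.

**Decisions.** Recruitment of both reporters in knockouts will mean lipidation is dispensable, whatever G120A does in parental cells. A response confined to normal GFP–LC3 in parental cells will support a requirement, provided knockouts still form Golgi fragments. If only the normal reporter responds in knockouts, we will investigate residual or ATG5-independent lipidation.

**Confirmation.** Evidence for masking is limited, and its frequency with drugs is unknown. We will therefore verify Golgi localization and immunoblot saponin-extracted cells for inhibitor-dependent retention of endogenous LC3-I, normalized to a membrane protein.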